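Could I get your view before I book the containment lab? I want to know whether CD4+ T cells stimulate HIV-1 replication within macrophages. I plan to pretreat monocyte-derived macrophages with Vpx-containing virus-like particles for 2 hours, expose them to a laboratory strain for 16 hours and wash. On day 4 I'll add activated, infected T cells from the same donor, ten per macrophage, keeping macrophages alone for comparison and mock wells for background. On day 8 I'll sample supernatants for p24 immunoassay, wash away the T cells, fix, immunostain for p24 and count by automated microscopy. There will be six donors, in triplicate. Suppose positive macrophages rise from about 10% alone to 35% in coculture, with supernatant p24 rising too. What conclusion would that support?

The antibody reports p24 in or on a macrophage, whichever cell made it. Macrophages capture and engulf infected T cells, and can fuse with them through Env. With ten T cells per macrophage for four days, only one macrophage in four needs to acquire and retain that material to give your increase. Washing cannot remove internalised p24. The T cells also release virus, so both readouts could rise with no stimulation at all.

A second concern is fresh infection. Depending on the strain's tropism, cell-to-cell transfer can infect additional macrophages efficiently, and Vpx makes them more permissive. That would be real infection, but would not show that T cells boost replication in already infected cells.

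Your result would therefore support only that coculture with infected T cells increases macrophage-associated p24. Before booking, add activated, uninfected T cells to infected macrophages, with an antiretroviral arm from day 4 to block new infection of either cell type while sparing existing proviral expression. Also include infected T cells alone and with previously uninfected macrophages, with and without a reverse transcriptase inhibitor. Costain for CD3 and nuclei, since engulfment and fusion survive that inhibitor. Greater output per infected macrophage with uninfected T cells, while spread is blocked, would support stimulation.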